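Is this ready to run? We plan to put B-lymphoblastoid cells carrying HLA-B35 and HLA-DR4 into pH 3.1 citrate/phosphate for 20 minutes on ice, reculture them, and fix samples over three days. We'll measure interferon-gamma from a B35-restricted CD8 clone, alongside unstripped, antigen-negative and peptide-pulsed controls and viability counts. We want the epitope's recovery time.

Your treatment reaches every molecule on the surface, including those you aren't aiming at. That misleads people when they count on one of those molecules staying intact.

Here the bystander is class II. Despite its reputation for resisting acid, this long, cold wash can remove its T cell-detectable epitopes too, leaving cells that survive and present again. That spoils it as a resistant control, although it allows class II replenishment to be timed without the days of lag that inducing an antigen can add.

Your DR4 epitopes may well disappear, then. But your clone reads B35, and none of your controls depends on class II, so that loss can't change your answer. Go ahead as planned: neutralise with excess complete medium, wash, fix the first aliquot immediately, and follow recovery against the unstripped cells.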